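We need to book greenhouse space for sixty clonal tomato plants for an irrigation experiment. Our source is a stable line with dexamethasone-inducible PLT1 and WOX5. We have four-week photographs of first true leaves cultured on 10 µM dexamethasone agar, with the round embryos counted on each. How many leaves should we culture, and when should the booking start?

Your counts arise from inducer reaching the explant across its whole contact surface, which produces abundant globular structures that then arrest. Plant yield equals structures initiated multiplied by the fraction that become plants. With that fraction near zero, adding leaves will not fill your greenhouse.

You therefore need better maturation, even at the cost of fewer embryos. Competition and excessive transgene expression are possible, unproven causes of arrest, and both suggest inducing only a patch. An alginate bead does this and gives embryos that can mature.

Gel 10 µl drops of sterile 1.6% alginate in excess 1% calcium chloride. Equilibrate them for over an hour in liquid Murashige and Skoog medium (vitamins, 20 g/l sucrose, 0.5 g/l MES, pH 5.8), then again with 10 µM dexamethasone added. Set a bead on each leaf's upper side, on agar lacking hormones and dexamethasone. Grow cotyledonary embryos on without inducer.

No conversion rate is established, so measure rooted plants per explant, r, in a pilot. Then culture 60/r leaves, plus spares. Before the booking starts, allow roughly eleven weeks to shoots for each round, plus rooting and acclimatization.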